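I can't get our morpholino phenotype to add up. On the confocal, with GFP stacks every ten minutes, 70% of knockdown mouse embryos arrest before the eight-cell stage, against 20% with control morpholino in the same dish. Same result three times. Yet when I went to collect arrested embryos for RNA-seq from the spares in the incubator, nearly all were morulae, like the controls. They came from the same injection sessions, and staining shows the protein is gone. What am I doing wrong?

My best bet is that the knockdown sensitizes embryos to imaging. Your spares lack the protein yet develop, and even 20% control arrest suggests stress. Sharing a dish only controls for that stress if both groups are equally sensitive, and such an artifact would recur in every repeat. Phototoxicity is likeliest, followed by stage conditions such as temperature, pH or evaporation.

Split each morpholino group three ways: imaged, on the stage but unilluminated, and in the incubator. Score them together at the morula stage.

If only illuminated embryos arrest, lower the laser power, take fewer planes every 30 minutes, or use a spinning disk. If both stage groups arrest, check the drop temperature, CO2 and oil cover. Fixed time points are your fallback.

Hold the RNA-seq, since arrested embryos may mostly report damage. The sensitivity could be interesting, but confirm it by rescue with morpholino-resistant mRNA.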